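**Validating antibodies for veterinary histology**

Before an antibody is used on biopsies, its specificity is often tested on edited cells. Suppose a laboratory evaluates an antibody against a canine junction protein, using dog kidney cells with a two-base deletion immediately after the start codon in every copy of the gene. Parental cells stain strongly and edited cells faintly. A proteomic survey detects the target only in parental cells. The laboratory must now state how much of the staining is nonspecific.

Compare the edited cells with an independent, transcript-free null before attributing any staining to cross-reactivity. Frameshifts beside the start codon can leave as much as a tenth or so of the protein, so a sensitive antibody may be blamed for detecting its own target. Neither missing peptides nor numerous out-of-frame ATGs before the next in-frame one exclude this. The estimate derives from a single protein, with downstream initiation only inferred, and other targets may leak more or not at all.

First look for surviving mRNA by qRT-PCR, determine whether a downstream product would carry the epitope, and see whether other antibodies also outline the junctions. Then delete the gene, exclude rearrangements and confirm that the transcript has disappeared. Stain parental (W), frameshift (M) and deletion (N) cells in parallel, adding overexposed images for inspection.

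With unsaturated means, (M − N)/(W − N) estimates the surviving fraction, while N measures background. If no null can be made, subtract a secondary-only control and record the remainder as possibly specific.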